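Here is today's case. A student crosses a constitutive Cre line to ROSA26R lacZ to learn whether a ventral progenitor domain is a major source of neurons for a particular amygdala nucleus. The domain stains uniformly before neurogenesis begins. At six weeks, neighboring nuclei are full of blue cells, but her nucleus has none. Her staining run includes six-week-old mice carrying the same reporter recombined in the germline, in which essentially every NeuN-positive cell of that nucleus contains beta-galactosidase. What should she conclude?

Most of you would read the map directly and say that the domain supplies the neighbors and is unlikely to be a major source for this nucleus. In this case, you would be right.

Think about when that reading fails. A neuron turns blue only if recombination occurred and the reporter is still expressed. Weak or late Cre can therefore leave descendants unstained, and that is the first thing to suspect, because ROSA26R labels most adult forebrain neurons with suitable drivers. There is also qualitative evidence that it misses some neurons in Fgf8-CreER and Fgf17-CreER lineages, for unknown reasons. Labs disagree about how complete it is, so check your own material. Ordinarily, an important blank would call for a second cross to a Tau-based reporter, which shows neurons but misses progenitors.

Now look at her germline-recombined mice. They show that this very allele, once switched on, is detectable in these very neurons at this very age. Her reporter is already validated. The uniform early staining also tells us that the progenitors recombined in time. She can proceed with the animals she has.

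First, she takes evenly spaced sections through the whole nucleus in several brains. Second, she draws its boundaries from a counterstain and an atlas, so that the blue pattern cannot influence the outline. Third, she co-stains for beta-galactosidase and NeuN. Fourth, she divides the number of double-positive cells by the number of NeuN-positive cells in each nucleus, which gives the labeled share of its neurons.

Finally, she writes it up. Nuclei with labeled neurons receive cells from the lineage. In her nucleus, no contribution was detected with this driver and reporter at six weeks. That leaves room for a rare descendant, but she asked about a major source, and she has good evidence against that.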